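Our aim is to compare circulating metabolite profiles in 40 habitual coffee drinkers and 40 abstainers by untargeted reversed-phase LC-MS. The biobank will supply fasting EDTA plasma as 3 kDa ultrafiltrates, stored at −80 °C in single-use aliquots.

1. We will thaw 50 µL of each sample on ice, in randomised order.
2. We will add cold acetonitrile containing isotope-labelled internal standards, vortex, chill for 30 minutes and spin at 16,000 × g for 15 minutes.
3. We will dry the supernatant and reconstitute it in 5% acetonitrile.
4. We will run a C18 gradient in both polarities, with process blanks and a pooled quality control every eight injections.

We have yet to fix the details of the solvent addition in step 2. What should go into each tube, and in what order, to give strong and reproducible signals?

Step 2 reads like a protein precipitation, for which I would normally expect three or four volumes of acetonitrile. These samples have already passed through a 3 kDa membrane, however, so albumin and nearly all other proteins are gone, along with most protein-bound lipid. There is very little left for the solvent to remove, and it cannot recover bound metabolites that stayed behind on the filter.

I therefore expect extra acetonitrile to bring losses with little gain. As its fraction rises, salts and very polar metabolites become less soluble and may be discarded after the spin. An intermediate amount is not automatically safe, because salty mixtures of water and acetonitrile can separate into two layers when chilled hard. Any large addition also has to be evaporated before C18 injection, which risks losing volatile compounds and redissolving others unevenly. Labelled standards would correct those losses for their own analytes, but not for thousands of unknown features.

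I see little reason to keep the solvent for quenching enzymes, since they are too large to pass the filter. Caffeine, paraxanthine and the other small coffee metabolites in the filtrate are already dissolved and need no extraction. Salts and EDTA remain, but should mostly elute near the solvent front, and precipitation would not reliably eliminate them anyway. The planned blanks and pooled controls already cover processing background and drift.

What the addition still has to do is deliver the standards evenly, with little dilution, at a solvent strength that preserves early peaks. I am confident that a small addition will do this more reproducibly, although I would not expect every feature to become stronger.

I would put 50 µL of ultrafiltrate into each tube first, then add 10 µL of a single cold master mix of the labelled standards in 30% acetonitrile in water. That gives 60 µL at 5% acetonitrile, matching the intended injection solvent. I would then vortex, spin cold and transfer directly to low-volume vial inserts, dropping both the 30 minute chill and step 3.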